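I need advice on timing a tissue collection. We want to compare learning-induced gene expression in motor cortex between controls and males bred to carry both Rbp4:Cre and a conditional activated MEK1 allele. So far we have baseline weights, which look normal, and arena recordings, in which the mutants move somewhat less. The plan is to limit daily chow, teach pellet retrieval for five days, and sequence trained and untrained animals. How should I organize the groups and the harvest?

Change the feeding first, or you risk losing mutants and sequencing sick survivors. Rbp4:Cre also recombines in hepatocytes, and this cross has enlarged livers and can die on mildly limited chow. Normal weights may disguise wasting. The lower arena activity could be systemic too, although that is untested.

1. Check liver recombination and liver-to-body weight ratios in a few age-matched mice of each genotype.
2. Offer sucrose pellets at home for a week or more, then habituate for two days and shape for two, requiring at least 20 reaches.
3. Train for 5 minutes daily after 2-4 hours without chow, piloting 2 hours first. Leave food available at all other times.
4. Assess condition daily. Illness means stopping fasts and consulting your veterinarian, and any death needs a necropsy.
5. Give untrained mice identical fasts, pellets and chamber time. Harvest everyone at one fixed interval after the last session, and weigh their livers.

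Confirm that successes per attempt improve in controls, then test the genotype-by-training interaction. Verify key hits with brain-restricted activation before assigning them to layer V signaling.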